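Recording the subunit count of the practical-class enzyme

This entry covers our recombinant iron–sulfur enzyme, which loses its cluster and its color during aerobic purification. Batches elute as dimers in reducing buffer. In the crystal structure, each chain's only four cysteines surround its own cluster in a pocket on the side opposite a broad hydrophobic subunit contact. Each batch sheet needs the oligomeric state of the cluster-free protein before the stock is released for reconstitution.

1. Note where the ligands lie. Stray metal can create a misleading colorless dimer when cysteines from two chains share a site, which calls for chelation, mutation and cluster restoration. This enzyme's sites lie within single chains, far from the contact, so those tests are unnecessary.

2. Record a spectrum, because residual cluster would mean a mixed sample.

3. Run the calibrated column with fresh reductant, which excludes disulfide-linked pairs.

4. Enter "dimer" if the peak falls in its usual position, since the hydrophobic interface accounts for the association.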